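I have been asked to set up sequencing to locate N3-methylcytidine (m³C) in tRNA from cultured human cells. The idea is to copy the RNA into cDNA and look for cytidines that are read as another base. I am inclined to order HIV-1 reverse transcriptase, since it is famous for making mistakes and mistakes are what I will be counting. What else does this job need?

On reflection, I need an enzyme that miscopies the base and then carries on, and a reputation for errors doesn't promise that. On synthetic m³C RNA, the HIV reaction stops more often than the ProtoScript II reaction and gives slightly fewer mutations, so I would expect fewer informative reads. That ranking comes from one sequence context. The enzyme itself is probably responsible, although the differing reaction conditions could be. ProtoScript II also finds nearly all established human tRNA sites, which is what I need.

I will add an m³C spike-in, ligate the 3′ adapter, and demethylate two-thirds of the RNA with AlkB D135S for two hours at 25 °C. The rest becomes untreated replicates. Reverse transcription takes one hour at 42 °C in the supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor. The second adapter goes onto the cDNA so that I keep truncated products.

I am ordering ProtoScript II, and I will accept only mismatches that repeat across replicates and drop after AlkB.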